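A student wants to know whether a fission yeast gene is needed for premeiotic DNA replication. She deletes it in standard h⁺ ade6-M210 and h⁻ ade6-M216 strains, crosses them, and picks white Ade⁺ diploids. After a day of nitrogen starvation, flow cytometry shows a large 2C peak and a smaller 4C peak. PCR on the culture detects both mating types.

**1. Does the 2C peak demonstrate a replication defect?**

No. Adenine selection maintains diploidy but leaves mat1 unstable. Some cells express only one mating type, probably through switching, so they cannot enter meiosis and should stay at 2C. Others mate and inflate the higher peaks. Neither colony color nor bulk PCR excludes this mixture.

**2. How should she rebuild the strains?**

She should put her deletion into prototrophic mat1-P and mat1-M parents that both carry H1Δ17, which prevents switching. One mat1 allele is linked to natMX, the other to hphMX, and the deletion takes a third marker. She mates them on malt extract and streaks the next day onto yeast extract agar with both antibiotics, which demands both alleles. She then starves cultures grown from fresh colonies.

**3. How can she check the new population?**

The size of the unwanted fraction is poorly known, so she should look directly. Starved cells should activate both map3 and mam1 fluorescent reporters, and wild type should sporulate within 24 hours without mating. She should exclude clumps and compare her mutant with mei3Δ, which remains at 2C, and mei4Δ, which replicates without sporulating.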